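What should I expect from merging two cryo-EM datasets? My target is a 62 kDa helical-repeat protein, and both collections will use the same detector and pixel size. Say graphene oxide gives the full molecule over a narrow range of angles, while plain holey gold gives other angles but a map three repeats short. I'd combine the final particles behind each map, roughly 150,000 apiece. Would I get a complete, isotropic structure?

Best answer: Consider how those particles become "final". Routine cleaning converges on whatever is most plentiful, because plentiful things make the best-looking averages. The surviving set can therefore miss a rarer population altogether, or carry some of it invisibly.

Your holey gold selection would consist mostly of shortened molecules. Merging should improve coverage of the shared core, but expect the last three repeats to fade and remain poorly resolved. You might put that down to flexibility, while full-length particles at the angles you need lie in your discard pile.

A truncated map can hide an intact minority, and that minority is what you should merge. Start again from the uncleaned holey gold stack. Exclude the well-filled short classes, raise the class count, and rerun 2D classification until it reveals no further full-length views. Select for visible helices together with the terminal repeats, regardless of class size. The limited evidence favours this over sorting in 3D. Check that the recovered orientations complement the graphene oxide set, then combine, remove duplicates and refine. The repeats should stay clear.

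If useful views are present but scarce, divide the number of particles you need by the intact yield per micrograph and collect that many more micrographs, untilted. If they are absent, try a small 30–35° tilted set to see whether the added angles outweigh the lost signal.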